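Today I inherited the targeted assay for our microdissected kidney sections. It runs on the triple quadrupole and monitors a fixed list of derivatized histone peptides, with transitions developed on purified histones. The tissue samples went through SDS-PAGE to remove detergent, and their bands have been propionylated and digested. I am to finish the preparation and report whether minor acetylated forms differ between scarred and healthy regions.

My transitions see only peptides carrying phenyl isocyanate (PIC), so anything unlabeled will just look like low abundance. The solution recipe of 1% for an hour under-labels gel extracts, whatever the detector, and I can't count on simply waiting longer. I'll extract without formic acid, buffer to pH 8.5 and, in the hood, give each 10 µl sample 3 µl of fresh 5% (v/v) PIC in acetonitrile. Then it gets 90 minutes at 37 °C. That recipe comes from a single lab, so I'll also monitor unlabeled forms in a practice band.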